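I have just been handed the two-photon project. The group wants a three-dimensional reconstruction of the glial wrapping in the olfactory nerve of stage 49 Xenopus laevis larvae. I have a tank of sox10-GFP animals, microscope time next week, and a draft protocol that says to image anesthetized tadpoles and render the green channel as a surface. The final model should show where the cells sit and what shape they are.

Before I render anything, I need to know what will be green. Sox10 marks developing ensheathing cells in other vertebrates, but here I should expect only a few round cells, mostly near the surface. I would be tempted to blame imaging depth or dim GFP, yet the pattern persists in slices enhanced with anti-GFP. They could be precursors, or the transgene might not track endogenous Sox10. Better optics won't make them into a sheath.

What I need is vimentin, which shows some 300 fusiform cells at all depths. That means adding fixed tissue to the project.

1. I will electroporate fluorescent dextran into the nose to label axons, then wait about three days.
2. I will fix for one hour, slice horizontally at 300 µm, and leave the slices in vimentin antibody at 1:250 for two nights at 4°C. A nuclear stain will let me count cells.
3. I will image the entire thickness and reslice at the front, middle and back of the nerve, looking for stained processes around axon-filled spaces.
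4. I will judge marker, shape, depth and abundance together. Numerous bipolar cells are my putative glia. A few dozen flat, fibronectin-positive cells around the whole nerve are probably fibroblasts, which vimentin might also stain. Rare round surface cells could be macrophages. I will crop out the bulb with its radial glia.
5. Since vimentin shows only cytoskeleton, I will electroporate single cells with dextran in additional larvae to get full outlines. Any superficial sheet-like cells will stay marked as unidentified.

The green cells get their own overview, close-ups and cross-sections, captioned "sox10-GFP-positive cells."

My expectation comes from a single line, and not every lab sees the same thing. I will spend the first session comparing GFP with vimentin in our own animals.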